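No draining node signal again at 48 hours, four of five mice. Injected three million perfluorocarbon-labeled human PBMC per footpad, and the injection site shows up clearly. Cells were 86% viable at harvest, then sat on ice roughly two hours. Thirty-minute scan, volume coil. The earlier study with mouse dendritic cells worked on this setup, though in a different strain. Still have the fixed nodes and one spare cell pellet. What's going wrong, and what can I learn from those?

My best bet is that too little fluorine reaches the node for your scan to detect. PBMC are mostly lymphocytes, which carry much less label than dendritic cells, and only a few percent of injected cells usually arrive. At an illustrative 10^11 fluorine atoms per cell, 2% migration delivers 6 × 10^15 atoms, while detection often needs 10^16 to 10^17 per voxel.

The strain is my next suspect. Immunocompetent mice can clear human cells quickly, while NSG mice have tiny, poorly developed nodes. Two hours on ice is probably a lesser contributor.

Run quantitative 19F NMR on the pellet against a trifluoroacetic acid reference to get atoms per cell. Then measure the intact popliteal nodes, with the reference in a separate capillary, including the positive node and a contralateral one if available. Do this before histology, since paraffin processing can remove the label. Afterward, section and stain for human CD45 and mouse macrophages.

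- If you find human cells and fluorine, sensitivity is the limit. Try a surface coil, node-sized voxels and a 60-minute scan, though doubling the time alone gains only about 40% in signal-to-noise.
- If you find human cells but little fluorine, and the pellet is weak, titrate the label or enrich for monocytes. Count them after harvest, since labeled monocytes may stay behind even on low-attachment plastic.
- If you find neither, suspect survival or migration. Inject within 30 minutes, try to recover the adherent monocytes at harvest, and consider nude mice, which have usable nodes.
- If you find fluorine without human cells, it probably represents free label or uptake by mouse phagocytes, so even your positive scan may not show migration.

Before using more mice, scan a dilution series of emulsion with your exact settings and convert the detection limit to cell numbers. Then pilot a higher dose, around 6 to 10 million if your approved volume allows, imaging at 24 and 48 hours. Add a fluorescent cell dye so that flow cytometry on fresh nodes can answer the question if MRI cannot.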